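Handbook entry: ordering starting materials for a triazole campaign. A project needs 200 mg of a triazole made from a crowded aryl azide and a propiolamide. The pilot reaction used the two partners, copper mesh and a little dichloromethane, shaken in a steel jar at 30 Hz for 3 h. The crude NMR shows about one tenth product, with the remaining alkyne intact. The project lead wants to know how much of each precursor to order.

The pilot was short and contained no reductant, so it could inflate the order severalfold. Even with metallic copper, sodium ascorbate can roughly triple early yields, and longer milling may double them again.

1. Check the azide's heat and impact stability. Remove residual sodium azide, which forms explosives with copper or dichloromethane.
2. Clean the mesh with 1 M HCl, water and acetone, then dry it and cut 5 mm squares.
3. Combine 0.025 mmol alkyne, 1.5 equivalents of azide, **1.0 equivalent of sodium ascorbate** and mesh at eight times the alkyne's mass. Add 0.23 µL dichloromethane per milligram of solids, including mesh, to aid grinding.
4. Prepare an ascorbate-free control, because the evidence covers very few substrates.
5. Mill at 30 Hz, measuring conversion by NMR against an internal standard at 3, 6 and 8 h. Continue while it rises, since crowded pairs react slowly.
6. Base the order on the isolated yield. Confirm it while scaling gradually in a shielded jar, because larger batches are untested.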